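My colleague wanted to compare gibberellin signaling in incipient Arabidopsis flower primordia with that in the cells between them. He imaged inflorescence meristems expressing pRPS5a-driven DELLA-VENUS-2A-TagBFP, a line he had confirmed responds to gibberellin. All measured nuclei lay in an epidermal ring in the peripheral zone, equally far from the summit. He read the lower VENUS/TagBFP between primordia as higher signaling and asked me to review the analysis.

His reading is sound. This reporter design can exaggerate stem-cell signaling because its ratio drops at the meristem center even without a degron. However, both of his groups come from the same peripheral ring, where the degron-free ratio is nearly even. The central drop enters neither group, so no baseline correction is needed.

He should proceed as usual: summarize the ratio for each region within each meristem, compare the paired values across plants, and report a consistently lower ratio between primordia as higher gibberellin signaling.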